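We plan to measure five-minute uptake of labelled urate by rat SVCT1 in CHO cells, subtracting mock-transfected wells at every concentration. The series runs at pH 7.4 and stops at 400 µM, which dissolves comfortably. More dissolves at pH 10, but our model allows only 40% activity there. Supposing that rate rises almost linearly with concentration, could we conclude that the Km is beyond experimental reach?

A straight line usually raises fears of background leak, but your mock subtraction accounts for that.

I would look instead at "beyond reach", because you have closed off the one condition that extends your range without measuring anything in it. Models of this kind generally assume that activity tracks one ionic form in the bulk solution, and that proteins falter on either side of neutrality. Neither has to hold, and multiplying the two penalties can make a serviceable condition look hopeless.

Here the first penalty would come from urate's second pKa, near 10, and the second from presumed alkaline stress. If they don't apply, you would be abandoning a Km that you could have estimated.

In fact, human and mouse SVCT1 in HEK293 cells take up urate about as well at pH 10 as at 7.4 over five minutes. Nobody knows why, and the evidence leaves room for modest differences. For the rat protein in CHO cells, that is grounds to suspect tolerance and test it.

Compare 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer buffer, using 20 mM CAPS for pH 10. Stay within the linear time range, and subtract mock clearance at each pH. If uptake changes substantially, report neutral clearance over the soluble range. If the ratio is near one and the cells are intact, extend the series to 1.5 mM at pH 10, and report any fitted constants as pH 10 values.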